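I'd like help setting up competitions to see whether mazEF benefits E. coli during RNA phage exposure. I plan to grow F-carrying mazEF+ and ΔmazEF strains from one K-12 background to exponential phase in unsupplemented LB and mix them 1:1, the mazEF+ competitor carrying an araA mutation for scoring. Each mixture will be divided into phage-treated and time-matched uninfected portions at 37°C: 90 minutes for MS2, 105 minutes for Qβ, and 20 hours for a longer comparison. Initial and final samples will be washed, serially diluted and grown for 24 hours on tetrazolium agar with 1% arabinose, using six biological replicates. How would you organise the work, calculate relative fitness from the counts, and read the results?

My competitors differ at araA as well as mazEF, so I first wonder whether the marker could supply the fitness difference. A constant marker cost would drop out against the uninfected portion, but cancellation could be imperfect if phage killing and regrowth add generations, especially over 20 hours. Still, unsupplemented LB offers essentially no arabinose advantage, and arabinose isomerase has no evident role in F-pilus production or RNA phage replication. As a rough illustration, even a 1% cost over ten extra generations shifts the ratio only about 10%.

Could the arabinose plates bias recovery? An araA block comes before the toxic phosphorylated intermediate that harms araD mutants, and both strains grow on the agar's peptides. Any constant plating bias also cancels between initial and final counts. I would keep the marker, reserving a swap for a very small effect.

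I would confirm colony colours with each strain alone, then start six independent pairs of cultures. I'd plate each mixture at time zero, split it, add phage at a fixed multiplicity, and harvest treated and uninfected portions together. After washing and prompt plating, red colonies are Ara− mazEF+, and white or pink colonies are Ara+ ΔmazEF.

From dilution-corrected counts, I'd calculate m = ln(final/initial) for each strain and relative fitness as W = m(ΔmazEF)/m(mazEF+). Because that ratio misbehaves when net growth is near zero or negative, I'd also report d = m(ΔmazEF) − m(mazEF+) and subtract each paired uninfected value. A negative d under phage (W below 1 if both grow), falling below its uninfected control, means mazEF confers a benefit during exposure. Equal shifts in both portions indicate a general growth effect. I'd read the short assays as early infection outcomes, and the 20-hour assay as also including regrowth and stationary-phase survival.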